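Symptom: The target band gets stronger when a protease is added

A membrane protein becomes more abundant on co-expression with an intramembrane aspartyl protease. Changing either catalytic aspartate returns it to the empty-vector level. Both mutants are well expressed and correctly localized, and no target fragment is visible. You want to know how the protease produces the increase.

Possible cause: The active site may be shielding the target without cleaving it. Both aspartates can contribute to that contact, so two matching mutants show only that these residues are required.

Action: Disable cleavage while leaving the aspartates in place. Try PAL-motif substitutions, choosing one that is expressed and localized normally but fails to process a known substrate. Repeat the comparison with it included. From normalized target signals, compute R = (mutant − vector)/(wild type − vector) and its uncertainty. Measure association by co-immunoprecipitation, adjusted for target recovery.

Reading the outcome:

- If any inactive mutant gives R near one, the increase does not need proteolysis.
- If PAL preserves the increase while aspartate mutants lose both it and association, active-site shielding is favored.
- If every inactive mutant associates but gives no increase, proteolysis is favored.
- If all lose association as well, the test is inconclusive.

Limits: Check mRNA and preferably decay rates before claiming stabilization, then examine endogenous proteins. This problem is known from a single overexpressed pair, and its frequency is unknown.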